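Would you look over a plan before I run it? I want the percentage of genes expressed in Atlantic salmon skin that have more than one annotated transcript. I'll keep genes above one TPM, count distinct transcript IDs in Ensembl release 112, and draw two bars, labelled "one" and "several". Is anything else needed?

Repeated rows often inflate such counts, but you avoid that by counting distinct IDs.

You are relying on automated tallies, which understate the largest values if the software keeps only a set number. This release does stop at ten transcripts per gene, probably for a technical reason, so ten means "ten or more", and a mean could come out low.

To affect your percentage, though, that ceiling would have to move a gene from one bar to the other. A gene listed with ten belongs under "several" whether its full count is ten or thirty. Run the plan as written, with those genes included, and report the percentage with more than one annotated transcript.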